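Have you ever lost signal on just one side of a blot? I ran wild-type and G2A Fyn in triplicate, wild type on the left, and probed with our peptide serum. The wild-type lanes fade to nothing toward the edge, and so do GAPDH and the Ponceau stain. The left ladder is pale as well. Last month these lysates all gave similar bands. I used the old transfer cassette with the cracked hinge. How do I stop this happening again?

This is almost certainly uneven transfer, so retire the cracked cassette. A weak hinge lets one side of the sandwich lose contact with the membrane. The pale ladder is the giveaway, since neither your lysates nor the peptide serum could cause that.

Use a sound cassette and replace any flattened sponges so that it closes snugly. Equilibrate the gel in transfer buffer for about ten minutes, wet the membrane completely (methanol first for PVDF), and roll out each layer. Make sure the buffer covers the whole sandwich, then use your usual settings.

Check the Ponceau before blocking, and stain the spent gel with Coomassie, where extra protein remaining on the pale side confirms poor transfer. If the fade persists with a good cassette, look for a dirty or damaged electrode and try another tank. Prestained ladder loaded across a spare gel lets you test this without spending lysate.

Don't quantify this blot, even normalized to GAPDH, because the loss falls on the wild-type lanes and makes G2A look falsely high. Rerun the same lysates with wild type and G2A alternating and a ladder at each end, so any future gradient can't pass for a difference between them.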